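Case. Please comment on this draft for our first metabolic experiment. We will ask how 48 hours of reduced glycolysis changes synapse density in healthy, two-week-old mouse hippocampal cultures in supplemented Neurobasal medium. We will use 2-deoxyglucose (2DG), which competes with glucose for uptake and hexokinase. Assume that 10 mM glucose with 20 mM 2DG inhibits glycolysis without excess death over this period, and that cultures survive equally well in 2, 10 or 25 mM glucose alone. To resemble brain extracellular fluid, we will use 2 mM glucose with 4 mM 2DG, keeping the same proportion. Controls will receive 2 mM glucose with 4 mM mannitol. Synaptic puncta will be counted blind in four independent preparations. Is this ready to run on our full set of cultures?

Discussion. Keeping the proportion sounds reasonable, so I should ask what it actually preserves. If both sugars saturate a shared step, their ratio largely sets the competition. But glucose transporters work with affinities in the low millimolar range, so dropping from 10 to 2 mM can reduce supply even at a fixed ratio. Survival in 2 mM glucose alone tells me that the supply is adequate, without telling me how much reserve remains.

And 2DG does more than compete. Hexokinase spends ATP on it, and the product accumulates and traps phosphate. The dish is also a finite reservoir. If the cells consume 1 mM glucose while removing much less 2DG, the validated mixture barely changes, whereas this one moves from two to one toward four to one. Two separately tolerated conditions could therefore be harmful together, and injured neurons would lose puncta just as convincingly as remodeling ones.

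Could the control mislead me? Mannitol scavenges some radicals, but it stays largely outside cells, and at 4 mM it is a reasonable osmotic match. The medium exchange could stress mature neurons, but both groups undergo it, and the low-glucose cultures survive. I can drop both concerns.

I also know that 2DG is the same molecule as 2-deoxymannose and can disturb N-linked glycosylation, on which synaptic receptors and adhesion proteins depend. That possibility survives even if every neuron lives. Mannose can relieve this interference, but it is also a fuel, so a rescue would be informative only if glycolysis stayed suppressed.

I am confident that the stated assumptions do not validate the new mixture, although toxicity is only a risk. I would hold back the full set and first run the exact treatment and control for 48 hours on a few wells, at the intended density and volume, measuring neuronal survival and lactate output. If survival holds and lactate falls, I would proceed, including a 2DG group with a little mannose, at a dose that leaves lactate low, before attributing any synaptic change to glycolysis.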